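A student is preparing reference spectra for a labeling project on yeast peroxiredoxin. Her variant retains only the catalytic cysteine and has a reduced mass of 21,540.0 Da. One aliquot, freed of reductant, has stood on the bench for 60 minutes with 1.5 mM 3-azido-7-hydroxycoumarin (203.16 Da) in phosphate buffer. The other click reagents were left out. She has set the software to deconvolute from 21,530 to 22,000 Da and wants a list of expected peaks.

**1. Which peaks belong on her list?**

She should list the parent at 21,540.0 Da and two products, because a reactive thiol can attack a millimolar aryl-type azide without any click reagents. The sulfenamide forms with loss of nitrogen, adding 203.16 − 28.01 = 175.15 Da to give 21,715.15 Da. A species lacking sulfur lies 32.06 Da below the parent, at 21,507.94 Da.

**2. What would her software settings hide?**

They would exclude the sulfur-loss species, so she should lower the limit to about 21,400 Da. This peak may be adduct that fragmented in the instrument. If gentler ionization shrinks it and boosts the adduct, the adduct signal alone undercounts modified protein.

**3. How can she establish what happened in her own sample?**

Both products should be missing from solvent-only protein and from protein capped at its thiol before dye treatment. A time course at 1.5 mM will show how far the reaction goes. The precedent covers just one cysteine and a different azidocoumarin, so she cannot assume any particular yield.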